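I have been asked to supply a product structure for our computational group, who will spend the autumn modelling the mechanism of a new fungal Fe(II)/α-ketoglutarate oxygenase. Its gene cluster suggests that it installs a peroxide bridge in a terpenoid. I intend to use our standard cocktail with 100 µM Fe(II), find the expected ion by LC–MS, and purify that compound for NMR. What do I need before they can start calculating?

An LC–MS peak records whatever is in the tube at the end, so it reflects the cocktail as well as the enzyme. NvfI, from the same family, gives a stable hemiacetal with 100 µM Fe(II), yet mostly its natural endoperoxide with no supplement, and the two have the same mass. Either loose iron breaks and rearranges the peroxide after it forms, or the surplus changes the chemistry within the enzyme. If mine is similarly sensitive, I could hand over a flawless structure and have my colleagues model a route to the wrong molecule.

So I need protein purified without EDTA, and a first reaction that relies on whatever metal it brings along. Beside that I will run the same mixture with 100 µM FeSO₄, and a 1 mM EDTA control for metal dependence. I will overlay the traces at the product mass, adding the natural intermediate if someone has a strain blocked at the following step. Unless both conditions give one and the same compound, the modellers get the structure from the unsupplemented reaction.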